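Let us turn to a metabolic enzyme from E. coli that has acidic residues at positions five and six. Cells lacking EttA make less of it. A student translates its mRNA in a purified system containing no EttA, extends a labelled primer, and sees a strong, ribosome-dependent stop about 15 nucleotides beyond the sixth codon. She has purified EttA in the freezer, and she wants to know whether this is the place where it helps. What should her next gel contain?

Most of you would add EttA and see whether the band goes away, and here you would be right.

When would that plan let you down? An early acidic peptide can destabilise the ribosome, which probably leaves the message before reverse transcriptase reaches it. Then the lane without factor is blank at the motif, and you need the ATPase-deficient mutant EttA-EQ2 to capture ribosomes there. But our student already has a strong band without the factor. Her ribosomes stay put, so trapping is unnecessary.

She should run buffer against 5 µM active EttA, on both the native message and one with the acidic pair changed to asparagine or glutamine. She keeps her ribosome-free control, marks initiation with retapamulin, and uses a sequencing ladder to count back 15–16 nucleotides to the P site.

If the buffer band disappears on the neutralised message, it depends on the motif. If EttA clears it from the native message, she has a stable stall that is rescued. Reporter point mutations will then tell her which residue is responsible.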